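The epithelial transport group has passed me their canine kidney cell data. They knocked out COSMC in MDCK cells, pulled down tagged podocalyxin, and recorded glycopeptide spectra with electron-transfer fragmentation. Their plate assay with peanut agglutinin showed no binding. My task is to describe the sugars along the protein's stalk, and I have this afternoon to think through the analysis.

These cells lost a chaperone but still have the synthase gene. I cannot assume pure Tn, since mass spectrometry can find minor core 1 after a negative lectin ELISA. My search needs variable Ser/Thr additions of both 203.0794 Da (HexNAc) and 365.1322 Da (Hex1HexNAc1), including peptides that carry both. The picture across labs is mixed, and dog cells may differ, so I will inspect candidates for m/z 366.140 and site-defining fragments. Any follow-up that depends on having no core 1 should use a C1GALT1 knockout, with its glycans confirmed.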